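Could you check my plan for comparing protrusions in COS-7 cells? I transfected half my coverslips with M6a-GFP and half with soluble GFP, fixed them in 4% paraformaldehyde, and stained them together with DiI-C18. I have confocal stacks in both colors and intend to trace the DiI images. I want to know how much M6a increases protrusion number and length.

Your tracing dye, DiI, can fill M6a's thin tubules poorly, so identical staining may undercount and shorten protrusions mainly in that group. The evidence is qualitative, so check your two channels against each other.

Trace GFP instead, replacing soluble GFP with a GFP-tagged surface membrane protein that induces no tubules. Alternatively, pair red-tagged constructs with NBD-C6-sphingomyelin, which reaches tips better, and verify it against the tag.

Fixation can also remove or shorten protrusions. Compare tag-channel counts and lengths before and after fixing both groups, and measure live if either falls.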